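A vascular physiologist would naturally assume that whatever dilation disappears after capsaicin belonged to the sensory nerves it silences. From my reading, the peptide released from those nerves also suppresses nitric oxide made by the vessel lining, so the nerves can be credited with another tissue's work.

I also read about streptomycin, applied to leaves to halt repair of the photosynthetic machinery. It slows the clearance of a protective pigment as well, although the enzyme responsible is made outside the chloroplast. Possibly that enzyme responds to the stalled repair.

Both treatments spread to a neighbouring process that the experimenter had supposed untouched. Now for my own job.

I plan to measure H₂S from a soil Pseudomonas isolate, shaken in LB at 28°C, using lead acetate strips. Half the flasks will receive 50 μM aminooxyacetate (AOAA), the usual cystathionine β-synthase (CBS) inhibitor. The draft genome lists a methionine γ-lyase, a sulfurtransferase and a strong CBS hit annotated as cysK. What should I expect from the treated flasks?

I too am relying on one compound to isolate one step. If it reaches another step that feeds the readout, I will see their combined effect, with a sign that depends on which dominates.

My neighbouring process is sulfide removal, rather like pigment clearance in the leaf. The link is more direct, though, because CysK consumes sulfide using the very cofactor AOAA attacks. If the lyase carries on, the strips should darken, and I might wrongly decide that the drug stimulates production.

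In Shewanella oneidensis, both this dose and cysK deletion raise H₂S in LB, most likely by removing the same sink. I can only suspect that in my isolate, since a true CBS could give a fall. I will keep control strips below saturation, quantify by methylene blue per unit density, and test a cysK deletion with complementation. If CysK is the target, AOAA should add little in the mutant.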